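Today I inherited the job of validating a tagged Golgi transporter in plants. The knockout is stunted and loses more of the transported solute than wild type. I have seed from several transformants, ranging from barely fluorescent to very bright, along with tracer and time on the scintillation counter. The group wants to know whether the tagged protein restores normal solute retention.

The choice of lines matters most. I am drawn to the brightest, but too much transporter can raise efflux as far as having none. In the knockout, solute apparently stays in the Golgi lumen and is secreted. In an overexpressor, a small fraction of the protein can reach the plasma membrane, where it probably exports solute directly. Such a plant may grow normally and show almost entirely Golgi signal, yet look uncomplemented in my assay.

1. I will base the verdict on at least two native-promoter lines in the knockout, making them if necessary. I will measure transcripts relative to wild type and run wild type, knockout and overexpressors alongside.

2. I will load seedlings with tracer for about two hours, wash them cold, and follow release into medium containing unlabeled solute. Fractional efflux is medium counts / (medium counts + tissue counts).

3. I will measure an unrelated solute, such as nitrate, in every line. Unchanged release argues against leaky cells.

4. I will hunt for faint surface fluorescence, imaging native and high expressers at identical settings with an outline stain. Protoplasts with a plasma membrane marker would also serve.

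5. I will compare 100 micromolar brefeldin A with solvent alone. The knockout's excess should disappear if it depends on secretion. Export by protein already at the surface should be less sensitive, but that is untested, and the drug disturbs other trafficking too.

6. As a separate experiment, I will overexpress the protein in wild-type leaves against empty vector. There is nothing to complement there, so increased efflux is a gain of function.

Normal efflux at native expression means the fusion works. High, solute-specific efflux with surface signal in a bright line suggests active but partly misplaced protein, although that evidence is indirect. High efflux alone settles nothing. The expression threshold is unknown and some transporters lack the effect, so I cannot assume a moderately bright line is safe.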